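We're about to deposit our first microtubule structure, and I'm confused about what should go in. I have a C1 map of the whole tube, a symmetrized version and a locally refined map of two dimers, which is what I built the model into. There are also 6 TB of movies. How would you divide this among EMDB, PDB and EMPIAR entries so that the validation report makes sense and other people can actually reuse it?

I'd make three EMDB entries, one PDB entry and one EMPIAR entry. In OneDep, deposit the locally refined map as the primary map together with your two-dimer model, because the validation report assesses the fit against the primary map. Include both unfiltered half maps, the mask, the FSC curve and an unsharpened map. Before uploading, open them with the model to check that origins and pixel sizes agree, and choose a contour that suits the modelled region.

Deposit the C1 and symmetrized reconstructions as map-only entries, each with its own half maps, mask and resolution, and cross-reference all three. State the protofilament and start numbers, the applied rise and twist, and how you handled the seam. If those two maps were only intermediates, you can attach them as additional maps instead, but anything you quote a resolution for or draw conclusions from deserves its own entry.

Send the movies to EMPIAR, linked to the EMDB codes, with the gain reference and its orientation, pixel size and dose per frame. Add the final particle STAR files with filament IDs and seam-corrected alignments, which are the hardest part for others to reproduce. Six terabytes is acceptable, but start the Globus or Aspera transfer early, as it can take days.

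Put everything on hold until publication, and run the standalone wwPDB validation server first to catch problems before submitting.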